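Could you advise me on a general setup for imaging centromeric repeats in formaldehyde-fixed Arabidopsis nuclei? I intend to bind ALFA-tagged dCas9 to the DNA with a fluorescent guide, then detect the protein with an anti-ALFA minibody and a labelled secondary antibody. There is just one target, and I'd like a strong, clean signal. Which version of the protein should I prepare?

Prepare dCas9 with six ALFA tags at each end. A modest array sounds sufficient, but returns barely diminish between three and twelve tags, so 6+6 yields around twice the tracrRNA-normalised signal of 3+3. Linkers are no substitute, as GGGGS adds nothing measurable to an N-terminal array of six. Still, keep them in 6+6, where omitting them remains unvalidated. Doubling again to 12+12 looks worse, but that rests on appearance and need not mark a true ceiling.

1. Gel-check 3+3 and 6+6, and assemble equimolar complexes with Atto550 tracrRNA. Include a no-guide control.
2. Pre-wash slides for 30 minutes at 37°C in 0.2% Triton X-100 in Tris-HCl, pH 9.0. Label, post-fix and block in 4% BSA. The pre-wash and block may or may not be essential.
3. Apply 1:500 minibody, then 1:100 anti-rabbit Alexa 488, each for one hour at 37°C.
4. Measure green, red and background at identical exposures.

When the ratio improves chiefly through weaker red, re-purify or choose 3+3. When green approximately doubles and the other readings stay put, adopt 6+6.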